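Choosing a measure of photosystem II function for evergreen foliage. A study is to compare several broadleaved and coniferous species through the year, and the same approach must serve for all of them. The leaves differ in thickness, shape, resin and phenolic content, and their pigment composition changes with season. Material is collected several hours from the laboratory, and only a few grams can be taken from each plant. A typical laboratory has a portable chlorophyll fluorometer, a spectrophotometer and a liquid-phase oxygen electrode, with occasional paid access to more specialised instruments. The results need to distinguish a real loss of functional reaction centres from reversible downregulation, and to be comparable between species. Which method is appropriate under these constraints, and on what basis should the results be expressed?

Use chlorophyll fluorescence on intact foliage, since resins and phenolics make thylakoid activity depend on how well each species extracts. Pine and spruce thylakoids can also consume oxygen in the light, exaggerating winter losses at the electrode unless the buffer is purged with nitrogen. Measure Fv/Fm after 30 minutes of darkness, ideally in the field, then after 24 and 72 hours kept moist at 20 °C in dim light, dark-adapting each time.

Express results as Fv/Fm, which needs no area or chlorophyll denominator, both absolute and relative to each species' summer value. Report Fo and Fm too.

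Recovery includes both relaxation and repair, so feed a parallel set lincomycin (about 3 mM, checking uptake). Recovery despite lincomycin indicates downregulation, while the portion it blocks indicates repair. Because fluorescence doesn't count centres, spend your paid access on validating a subset by oxygen yield per single-turnover flash in a gas-phase system, expressed per leaf area.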